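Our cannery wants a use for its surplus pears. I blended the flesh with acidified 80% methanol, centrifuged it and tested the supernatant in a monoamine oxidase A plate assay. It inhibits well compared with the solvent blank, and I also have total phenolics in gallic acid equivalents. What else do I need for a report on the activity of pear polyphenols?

Remove any protein from a portion of the extract, then assay it beside the untreated material. In apple, a close relative, thaumatin-like protein stays dissolved through this extraction, and the protein fraction inhibits monoamine oxidase A. A solvent blank cannot reveal that. The evidence is narrow, so pear needs its own check.

Use non-denaturing gel filtration, loading 1 mL onto a 120 mL Superdex 75 column at 1 mL/min in 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl. Save any protein peak near 0.6 column volumes. Phenolics lag, so collect past 1.3 volumes, then strip the rest with 1 mL of 1 M NaOH and neutralise promptly.

Compare crude extract from 20–35 mg of flesh with the phenolic pools on Coomassie-stained, reducing 15% SDS-PAGE. The apple protein runs near 33 kDa, but look for any band. Remeasure phenolics and test every fraction against its own buffer. Credit polyphenols only with activity in band-free pools. Without separation, describe your result as whole-extract activity.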